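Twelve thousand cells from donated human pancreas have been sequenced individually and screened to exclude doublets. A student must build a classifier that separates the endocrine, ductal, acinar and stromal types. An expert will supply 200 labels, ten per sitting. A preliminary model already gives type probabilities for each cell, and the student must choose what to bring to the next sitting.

**What would most people try first?**

They would bring fairly uncertain cells, around the 75th percentile, hoping to learn something while avoiding artifacts.

**Is that at least as good as drawing cells blindly?**

No. After doublet screening, expect it to fall below random selection, possibly because it misses the hardest cells and narrows coverage.

**Which cells belong in each sitting?**

Bring the ten unlabeled cells whose type probabilities give the largest entropy, −Σ p log₂ p, and retrain between sittings. The expert can handle remaining artifacts by rejecting them one at a time.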